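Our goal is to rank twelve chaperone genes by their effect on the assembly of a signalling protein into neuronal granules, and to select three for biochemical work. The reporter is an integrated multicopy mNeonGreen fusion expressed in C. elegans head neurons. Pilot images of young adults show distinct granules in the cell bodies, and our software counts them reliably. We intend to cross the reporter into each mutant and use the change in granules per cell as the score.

The reporter will be validated before any crosses begin. In worm neurons, mNeonGreen can assemble into poorly mobile foci unaided, despite its monomeric behaviour in vitro. Our ranking could therefore measure how chaperones handle the tag. A lower copy number or a relocated tag could carry the same problem forward.

We will first image unfused mNeonGreen under the reporter's promoter, at matching expression, in the same neurons and at the same age, recording focus size and frequency below saturation. We will then compare mNeonGreen and mEYFP fusions at similar, near-native levels, ideally as knock-ins. We will confirm A206K in the mEYFP, which remains diffuse on its own. The evidence for tag foci is slight and comes from unfused proteins, so these comparisons must decide our case.

Ranking will proceed with the mEYFP reporter if it retains granules, its matched tag-only control has none, and antibody staining agrees. The three leading mutants will also be checked with the tag alone. If granules occur only with mNeonGreen, we will record them as possible tag aggregates and choose another readout.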